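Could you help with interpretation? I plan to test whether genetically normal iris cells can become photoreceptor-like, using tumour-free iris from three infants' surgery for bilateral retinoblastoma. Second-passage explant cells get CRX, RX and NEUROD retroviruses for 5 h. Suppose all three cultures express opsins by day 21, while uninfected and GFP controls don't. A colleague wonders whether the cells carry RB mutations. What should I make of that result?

Bilateral retinoblastoma almost always arises from a germline or early mosaic RB1 mutation, with the second allele lost in the tumour. Tumour-free iris from these infants will therefore very probably carry one mutant copy, as will your uninfected and GFP controls.

Your colleague is right. The result would show that the three factors induce opsins in iris cells from these patients, but it would not establish this for genetically normal cells. One intact allele may well give normal behaviour, but RB regulates cell-cycle exit and retinal differentiation, and you have no wild-type comparison. Genotype the cultures, and repeat with iris from donors without retinoblastoma, ideally infants, before making that claim.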